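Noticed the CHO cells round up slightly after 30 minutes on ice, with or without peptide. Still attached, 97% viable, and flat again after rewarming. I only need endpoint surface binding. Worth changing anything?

No, I wouldn't change anything. Slight rounding is a normal response to cold, and your cells stay attached, remain viable and recover. Since it also happens without peptide, there is no reason to suspect toxicity.

Keep the incubation and washes cold, because that suppresses endocytosis and keeps your signal on the surface. Give all samples the same time on ice, and read, harvest or fix them before they warm up.

Rounded cells can be a little easier to dislodge, so add washes gently down the side of the well, using buffer containing calcium and magnesium. A quick look under the microscope after the last wash is enough to confirm that the monolayer is still there.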